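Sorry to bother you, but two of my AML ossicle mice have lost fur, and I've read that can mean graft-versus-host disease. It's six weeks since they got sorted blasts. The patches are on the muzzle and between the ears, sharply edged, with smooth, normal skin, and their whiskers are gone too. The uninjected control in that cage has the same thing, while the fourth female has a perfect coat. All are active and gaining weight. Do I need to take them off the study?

No, keep them on the study. This is classic barbering, and the female with the perfect coat is almost certainly the barber. Missing whiskers and sharply edged patches over healthy skin are typical, and your uninjected control has the same pattern without having received any blasts, which effectively rules out graft-versus-host disease as the cause.

With graft-versus-host disease, you'd expect red, scaly or thickened skin and diffuse fur loss, usually with hunching, lethargy and weight loss. It's also unlikely after sorted blasts, which carry few T cells.

Photograph the patches, note barbering on the cage card, and tell the animal care staff so that nobody mistakes it for a study endpoint. Extra nesting material, a second shelter and something to gnaw may reduce it. If the skin stays intact, you can leave the four together. If it worsens, move the barber out, bearing in mind that she may barber any new companions. Fur and whiskers usually regrow over several weeks once the plucking stops.

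Carry on with your usual weighing, and look at the skin over the ossicles while you have each mouse in hand. Ask the vet to see them if you find sores, scaling or persistent scratching, or if one starts losing weight. Otherwise, they need no extra tests and their data are fine to use.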